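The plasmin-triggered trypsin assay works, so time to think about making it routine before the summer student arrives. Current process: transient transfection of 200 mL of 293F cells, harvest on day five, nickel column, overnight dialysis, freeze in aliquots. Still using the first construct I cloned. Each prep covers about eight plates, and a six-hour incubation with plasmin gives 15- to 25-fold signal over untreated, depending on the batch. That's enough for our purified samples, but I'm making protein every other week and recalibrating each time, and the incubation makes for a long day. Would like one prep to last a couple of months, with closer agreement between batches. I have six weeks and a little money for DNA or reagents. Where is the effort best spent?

I'd put most of the effort into one large, pooled lot, and spend the DNA money on a small construct comparison first. You use about 35 plates in two months, so 1 to 1.5 L would cover you even at today's yield. A first construct often has room to improve, though, and is your best chance of shortening the day.

1. In week one, order three or four variants. If your plasmin site replaced the native propeptide, start with one that restores the whole propeptide, including DDDDK, between the signal peptide and the site. Keeping this acidic segment can improve both expression and activity after activation, though you'll need to check that with your site. Enterokinase can activate this version, so your samples must be free of it. Also try a different signal peptide with codon optimization for yield, and an alternative plasmin site or short upstream spacer for faster cleavage. Keep the propeptide and mature N terminus intact in each. Trypsin also cuts after lysine and arginine, so watch for increased self-activation.

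2. While waiting, compare raw treated and untreated rates from your old batches. If the untreated rate varies most, traces of active trypsin probably explain the spread, and overnight dialysis is a likely source. Purify cold and desalt straight into 1 to 2 mM HCl, checking recovery on a small portion first. If the treated rate varies instead, normalize batches by fully activated activity.

3. In weeks two and three, test the variants beside the original in 20 to 30 mL cultures, sampling on days three and five. Compare yield, background and plasmin response per milligram at two, four and six hours. Also try more reporter, and 37 °C if you aren't using it, since either may shorten the assay without recloning.

4. In week four, grow the winner in several flasks, or use the original if nothing clearly beats it. Check each flask before pooling, scale up the resin, and freeze single-plate aliquots at −80 °C.

5. Use the last two weeks to calibrate the lot, check stability and write the protocol. Keep a plasmin standard on every plate, and reserve reference aliquots for comparing future lots.

I'd skip a stable line for now. A stable pool becomes worthwhile if the assay will run well beyond the summer.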